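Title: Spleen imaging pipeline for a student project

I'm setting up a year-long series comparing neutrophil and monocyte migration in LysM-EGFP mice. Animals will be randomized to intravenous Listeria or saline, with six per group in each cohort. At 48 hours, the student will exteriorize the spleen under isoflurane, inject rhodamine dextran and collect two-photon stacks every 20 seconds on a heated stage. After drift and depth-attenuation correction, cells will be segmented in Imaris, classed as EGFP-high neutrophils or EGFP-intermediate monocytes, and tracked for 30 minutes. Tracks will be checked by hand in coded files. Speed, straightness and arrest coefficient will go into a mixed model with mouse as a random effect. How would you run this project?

I would start by picturing what the student will see at 48 hours. Breathing motion and cooling could distort speeds, but a stable exteriorized preparation, heating and drift correction should cover them. At roughly 10 to 15 micrometers per minute, a neutrophil moves about half its diameter between stacks, so the interval suits separated cells. Dextran will escape into the open red pulp circulation, but none of the endpoints requires a sharp vessel boundary.

Cell identity worries me more. Neutrophils are generally brighter than monocytes in this reporter, but Listeria recruits immature neutrophils and activated monocytes whose brightness may overlap, and some macrophages are green too. Depth correction cannot undo biological overlap or patchy absorption by blood. Misclassification could therefore differ between groups and masquerade as altered migration.

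Then there is crowding. By 48 hours, myeloid cells pack into infectious foci, often in white pulp near or beyond the useful imaging depth. Where foci are visible, touching cells with the same cytoplasmic label merge into one green mass. Imaris will tend to fuse and split them, creating false arrests and jumps, and hand checking cannot recover boundaries that were never resolved. Dropping those tracks would leave mainly free-moving cells in infected mice, compared with a much fuller sample in controls.

I would keep the design with one change, which is to track a sparse population of independently identified cells. I would transfer purified marrow neutrophils and monocytes carrying distinct labels, spectrally separable from EGFP and rhodamine, and use the host EGFP to outline foci. As a precaution, I would pilot this in a few infected and saline mice to confirm that enough cells are trackable at accessible depths, since the conclusions will apply to transferred cells in those regions. I am fairly confident that EGFP alone risks a biased comparison, though less sure how large the bias would be.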